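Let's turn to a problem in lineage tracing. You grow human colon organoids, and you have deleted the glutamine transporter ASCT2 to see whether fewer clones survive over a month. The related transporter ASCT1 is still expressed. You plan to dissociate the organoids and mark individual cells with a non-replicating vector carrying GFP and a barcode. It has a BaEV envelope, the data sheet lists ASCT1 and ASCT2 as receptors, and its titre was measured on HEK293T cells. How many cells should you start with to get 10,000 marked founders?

You cannot tell from that titre, because it mostly reflects entry through ASCT2. Human ASCT1 supports strong fusion with this envelope but very little vector entry. Expect something like a thousandfold loss, which doubling the dose will not repair.

Since you only want to deliver barcodes, your best move is to switch to VSV-G. If you must keep BaEV, try several doses on the knockout organoid cells themselves. Treat parental cells alongside them and, to measure background, cells lacking both transporters. Count about a hundred positives per dose and subtract the background to get the positive fraction, f.

Your relative efficiency is r = −ln(1 − f)/MOI, where MOI is the nominal multiplicity of infection. Within the doses you tested, you can predict f = 1 − exp(−r × MOI). Then divide the founders you need by f times recovery. If f were 0.001 and you recovered half, you would need twenty million cells.

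The evidence for this penalty is narrow and comes from engineered cell lines, so let your own pilot set the number.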